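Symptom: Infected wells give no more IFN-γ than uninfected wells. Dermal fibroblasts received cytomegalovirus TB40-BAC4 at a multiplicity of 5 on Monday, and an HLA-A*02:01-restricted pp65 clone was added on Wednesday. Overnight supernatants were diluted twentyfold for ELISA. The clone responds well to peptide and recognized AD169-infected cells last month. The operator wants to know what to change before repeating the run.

Most people first treat the targets with IFN-γ, but the signal may stay at background. Although TB40-BAC4 lacks US2, US3 and US6, it retains US11. AD169 probably outpaces that protein by delivering unusually abundant pp65, making it a poor predictor for clinical-like strains.

1. Reassay the supernatants undiluted, diluting only positive controls. Be prepared for a true zero.
2. Repeat with uninfected, peptide-loaded and AD169-infected controls, using one fibroblast line carrying HLA-A*02:01 and HLA-C*07:02.
3. Test the same infected targets with an HLA-C*07:02-restricted IE-1 clone. Strengthen this control with 300 U/mL IFN-γ for 72 hours before infection, washing before co-culture.
4. Calculate (infected − uninfected) / (peptide-loaded − uninfected). A pp65 value near zero with working peptide and HLA-C controls indicates poor presentation. If both clones see only peptide, stain for IE-1 to check infection.
5. If you need pp65 recognition, vary timing, dose and effectors separately with one stock. Engineered T cells present from infection onwards can respond.

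The evidence is narrow and labs disagree, so verify the loss locally. Blaming US11 requires a matched virus without it.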